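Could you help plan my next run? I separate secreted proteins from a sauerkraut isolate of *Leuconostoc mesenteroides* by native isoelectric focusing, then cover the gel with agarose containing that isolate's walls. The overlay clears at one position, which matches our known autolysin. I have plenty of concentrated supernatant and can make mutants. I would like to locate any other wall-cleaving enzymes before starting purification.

Put your effort into the overlay. Ordinary walls can stay visibly intact over a weak enzyme, probably because their cross-links retain the cut pieces.

First, make a derivative of your isolate with fewer cross-links. Class A penicillin-binding proteins are sensible targets, as their removal serves this purpose in *Enterococcus faecalis*. Choose a mutant whose muropeptide profile shifts from oligomers towards monomers. Stay with your isolate, because a hydrolase may barely attack walls from a different one.

Next, grow the derivative to early exponential phase, then wash and autoclave the whole cells. Keep one portion as it is, and extract the other with trichloroacetic acid and wash it well. Extraction removes polymers that obstruct certain enzymes but are essential to others, so never use that portion alone.

Then focus four replicate lanes. Overlay two with these preparations and two with equivalent parental preparations. Those controls will show whether weakening helps, as I am extrapolating from one enzyme in renaturing gels.

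Finally, purify from any new zone and verify digestion of your isolate's native and stripped walls in solution.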